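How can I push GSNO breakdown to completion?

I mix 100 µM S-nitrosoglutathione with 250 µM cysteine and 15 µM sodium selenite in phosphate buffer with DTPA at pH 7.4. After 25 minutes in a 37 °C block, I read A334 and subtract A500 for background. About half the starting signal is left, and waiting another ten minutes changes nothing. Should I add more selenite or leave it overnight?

Best answer: Do neither yet, because your GSNO is probably already gone. At concentrations like yours, it can disappear in around five minutes. Secondary products then absorb across the UV and visible range, raising A334 to a steady level that mimics leftover substrate. They absorb more at 334 nm than at 500 nm, so your background correction leaves part of their signal behind. Your GSNO starts at only about 0.09 in a 1 cm cell, so a few hundredths could explain the entire remainder.

Repeat the reaction inside the spectrophotometer. Scan GSNO alone, add selenite and then cysteine, and scan 250–600 nm every 30 seconds for 30 minutes. Find the lowest value of A334 − A500, note its time, and calculate (A_start − A_min)/A_start. If the curve climbs afterward, quote that fraction as "at least", because products may already contribute at the dip.

Check that the 334 nm band has vanished, and watch raw A480 for the rise that marks those products. Please don't report your 25-minute reading as percent decomposition.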